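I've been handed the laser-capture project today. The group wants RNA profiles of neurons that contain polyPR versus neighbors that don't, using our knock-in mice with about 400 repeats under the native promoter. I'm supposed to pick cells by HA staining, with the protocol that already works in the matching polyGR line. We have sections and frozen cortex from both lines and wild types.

Everything depends on seeing polyPR, and I may not. Long, endogenously expressed polyPR can escape both anti-HA and anti-PR despite good polyGR staining, so my "negative" neighbors could contain it. The evidence is slim, so I'll pilot both stains against wild type.

First I'll establish expression with RT-qPCR across the shared junction-to-tag sequence and a PR sandwich immunoassay on cortex sonicated in RIPA with 2% SDS, including wild-type and polyGR controls. If lysate is positive and sections are blank, I can't identify the expressing cells. I'll propose comparing anatomically matched neurons between genotypes instead.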